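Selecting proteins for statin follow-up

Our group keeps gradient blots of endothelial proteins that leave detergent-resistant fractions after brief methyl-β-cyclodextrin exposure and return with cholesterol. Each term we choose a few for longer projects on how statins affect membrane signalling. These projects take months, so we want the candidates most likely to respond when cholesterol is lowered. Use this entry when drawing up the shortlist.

1. Establish what the treatment removed before ranking anything. Measure cholesterol, phosphatidylcholine and sphingolipids, because mild exposure can deplete the last two and displace proteins without changing bulk cholesterol. Rescue can occur even then. Other groups' findings are inconsistent, so check under our conditions.
2. Use detergent-free membranes from vehicle, treated, add-back and time-matched recovery dishes in at least three independent experiments. The recovery dishes reveal what returns unaided.
3. Convert each lipid to an amount per milligram of protein and calculate 1 − treated/vehicle. Shares of total lipid mislead because one class rises when another falls.
4. Inspect the add-back samples. Excess cholesterol, or other lipids that remain low, may indicate compensation.
5. Favour candidates from treatments in which only cholesterol fell and add-back normalized both it and flotation. List the rest as cyclodextrin-sensitive and reversed by cholesterol loading, which is weaker ground for expecting a statin response.
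6. Confirm the shift in a short synthesis-inhibition pilot, because this tests cholesterol independently. Assess signalling separately, since displacement need not alter function.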